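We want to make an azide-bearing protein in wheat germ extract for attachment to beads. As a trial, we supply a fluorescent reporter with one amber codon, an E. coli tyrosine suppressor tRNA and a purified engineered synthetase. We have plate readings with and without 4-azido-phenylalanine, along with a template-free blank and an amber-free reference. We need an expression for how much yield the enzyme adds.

Start from how the light arises. A ribosome passes the amber codon using charged suppressor tRNA, whichever enzyme charged it. After blank subtraction, define three readings:

- N, without analogue, reflects readthrough with natural amino acids.
- H, without only the synthetase, reflects what the extract does with tRNA and analogue.
- C, the complete reaction, reflects extract and added enzyme together.

Removing the analogue stops every enzyme from loading it, so C − N can be large even with dead synthetase. Only C and H differ by the enzyme alone. Dividing by the blank-corrected reference, R, gives:

Gain from adding enzyme = (C − H)/R.

You therefore need H, measured alongside fresh complete reactions. Credit the synthetase only when C reproducibly exceeds it. Because both routes draw on the same tRNA and ribosomes, the gain is neither a catalytic rate nor the share of product your enzyme charged.

In tobacco BY-2 lysate, H can be substantial, apparently through host synthetases. That evidence is limited and does not establish the same for wheat. If your H is at background, the ordinary analogue comparison suffices.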